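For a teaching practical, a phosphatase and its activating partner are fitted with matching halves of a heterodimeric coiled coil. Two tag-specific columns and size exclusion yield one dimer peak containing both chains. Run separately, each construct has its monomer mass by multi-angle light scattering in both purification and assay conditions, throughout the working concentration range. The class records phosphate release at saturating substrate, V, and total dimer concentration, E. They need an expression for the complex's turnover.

Phosphate release sums over the active species. For a heterodimer AB at fraction f, mixed with an independently acting homodimer AA,

V = E[f × k_AB + (1 − f) × k_AA].

The second term matters when a subunit forms a stable homodimer, which can persist even through two affinity columns. Here light scattering shows that neither construct self-associates under the relevant conditions. The dimers are therefore AB, f is effectively 1, and the expression reduces to

k_AB = V/E.

The class can divide the blank-corrected rate by dimer concentration and report the tethered complex's turnover.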